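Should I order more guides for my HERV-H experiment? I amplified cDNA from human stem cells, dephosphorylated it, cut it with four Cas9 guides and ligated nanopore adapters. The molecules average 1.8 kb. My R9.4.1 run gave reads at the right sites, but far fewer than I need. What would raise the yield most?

Check whether most pores show adapter. Dephosphorylation leaves cDNA's plentiful 3′ hydroxyls free, and these probably carry unproductive adapters into the pores. Extra guides won't stop that.

Cap those ends first. Give 2 µg of cDNA two hours at 37 °C in 50 µL of transferase buffer containing 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂. Heat to 75 °C for 20 minutes, bead-purify, then dephosphorylate and cut. Digesting bound Cas9 with a protease, inactivated before tailing, also helps severalfold. The evidence is narrow, so verify that adapter occupancy collapses.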